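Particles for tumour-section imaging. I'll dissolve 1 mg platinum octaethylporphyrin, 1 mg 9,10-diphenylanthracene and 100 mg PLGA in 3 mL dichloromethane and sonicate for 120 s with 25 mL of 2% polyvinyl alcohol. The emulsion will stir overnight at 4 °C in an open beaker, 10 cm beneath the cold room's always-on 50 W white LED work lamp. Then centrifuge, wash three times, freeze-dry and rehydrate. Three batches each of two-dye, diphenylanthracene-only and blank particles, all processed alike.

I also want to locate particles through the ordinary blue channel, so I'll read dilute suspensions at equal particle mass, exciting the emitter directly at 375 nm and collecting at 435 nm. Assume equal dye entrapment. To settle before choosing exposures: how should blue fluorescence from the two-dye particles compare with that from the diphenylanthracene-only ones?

The detail that matters is the night spent open to air under the lamp. Platinum octaethylporphyrin absorbs green light and efficiently makes singlet oxygen, which converts diphenylanthracene to an endoperoxide that neither absorbs at 375 nm nor emits blue. Encapsulation alone should shift the spectra only slightly, but this reaction removes the chromophore.

Is the dose enough? I have only 3 µmol of diphenylanthracene. At 10 cm, the lamp delivers roughly tens of milliwatts per square centimetre, so absorbing even 1% means around a millimole of photons overnight, or hundreds per emitter molecule. Stirring replenishes oxygen, and singlet oxygen is long-lived in dichloromethane, which evaporates more slowly in the cold. Extensive conversion is likely, and rehydration will not reverse it.

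The diphenylanthracene-only particles have no sensitiser and absorb almost none of the white LED light, so they should largely survive despite identical handling. Energy transfer to the porphyrin may further dim whatever emitter remains in the two-dye particles.

I therefore expect much weaker blue fluorescence from the two-dye particles, possibly close to the blanks, even with equal entrapment. Before choosing exposures, I will remake them under dim light and evaporate under a ventilated, lightproof cover. Dissolving lit and dark batches and comparing their blue emission at high dilution will separate chemical loss from quenching within the particles. Exposures should then be set using the dark-prepared two-dye particles.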